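A thick pink wall around a mass of parasites, in a section of bird brain: apparently that can be either one giant Leucocytozoon stage in its capsule or a blood vessel stuffed with small ones. Going by looks overcounts the giants. What I take from this reading is that a matching outline doesn't establish what's inside.

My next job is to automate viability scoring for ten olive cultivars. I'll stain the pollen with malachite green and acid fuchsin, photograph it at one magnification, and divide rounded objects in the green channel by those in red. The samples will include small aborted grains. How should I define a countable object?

I too would be trusting outlines, with "viable grain" in place of "giant stage". Certain grapevines have small fuchsin-positive blobs on viable grains, probably extruded cytoplasm, that show only in green. I don't know whether olive does, but a limit generous enough for aborted grains could admit them and flatter some cultivars.

Vessels can be exposed with an extra stain, whereas I can start with size. I'll inspect every cultivar and measure aborted grains, viable grains and any blobs. My red minimum goes beneath the smallest aborted grains, and my green minimum just beneath the smallest viable ones. Then I'll compare with hand counts, cultivar by cultivar. If blobs and viable grains overlap in size, I'll count manually.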